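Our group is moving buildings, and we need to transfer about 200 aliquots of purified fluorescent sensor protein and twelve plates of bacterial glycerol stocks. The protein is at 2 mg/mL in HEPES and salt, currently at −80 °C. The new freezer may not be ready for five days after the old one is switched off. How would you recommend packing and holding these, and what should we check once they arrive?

I'd move everything into another group's −80 °C freezer a few days before yours is switched off, and leave it there until the new one has held temperature for at least 24 hours. You only need room for two or three boxes and the plates, preferably in the new building.

Failing that, dry ice will hold both for five days, though plan for seven. Use a thick-walled polystyrene chest with about 20 kg, allow for losing 3 to 5 kg a day, and have someone top it up daily, including the weekend. Keep it somewhere well ventilated, never in a cold room, airtight container or closed car.

For packing:

- Put the protein boxes in sealed, gas-tight foil bags. Carbon dioxide can enter tubes and acidify the solution on thawing, which can precipitate protein.
- Check that the plates have freezer-rated foil seals, tape the lids on and bag them. Keep them level and frozen, since thawing risks mixing clones.
- Surround everything with dry ice, especially on top, and include a logger rated to −80 °C.
- Split the protein between two containers, and send duplicate plates or plasmid minipreps separately. Check your local rules for transporting modified bacteria.

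Before the move, measure one aliquot's absorbance spectrum and ligand response as a baseline. On arrival, check the logger, seals and inventory, then leave the protein at −80 °C out of its bags for about four days so that any carbon dioxide disperses. After that:

- Thaw one aliquot per batch, spin it for ten minutes at top speed and repeat your measurements. Agreement within about 10% is reassuring, while a coloured pellet indicates aggregation.
- Streak a few corner and centre wells from each plate onto selective agar, scraping them while frozen.

If any protein thaws, keep it at 4 °C and test it before deciding whether to refreeze. Thawed bacterial stocks usually survive, but regrow them promptly and make fresh plates.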